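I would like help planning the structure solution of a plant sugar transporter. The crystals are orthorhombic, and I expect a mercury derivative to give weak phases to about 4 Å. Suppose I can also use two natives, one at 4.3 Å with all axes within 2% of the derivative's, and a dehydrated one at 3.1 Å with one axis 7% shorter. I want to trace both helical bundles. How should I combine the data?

Try cross-crystal averaging with the 4.3 Å native first, and treat that choice as something to test. For a two-domain protein in cubic crystals, a partner 1–2% off in cell edge improves a weak map, while a better-diffracting one about 6% shorter reportedly leaves it uninterpretable. That is reason to distrust selection by resolution alone, but it does not tell us how an orthorhombic transporter will behave.

1. Check that the close native is non-isomorphous with the derivative, or it will add little phase information. Look for high multiplicity and strong outer-shell I/σ.

2. Using one mask and protocol, calculate maps with the close native, with the dehydrated native and with no partner. This comparison decides the matter, so judge carefully how continuous the helices are.

3. If neither native beats the unpartnered map, re-examine indexing, hand, mask and heavy-atom phases before invoking bundle movement.

4. If either does, proceed with the better map. When that is the close native's, search the 3.1 Å data by molecular replacement with each bundle's averaged density separately, and build in that cell.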